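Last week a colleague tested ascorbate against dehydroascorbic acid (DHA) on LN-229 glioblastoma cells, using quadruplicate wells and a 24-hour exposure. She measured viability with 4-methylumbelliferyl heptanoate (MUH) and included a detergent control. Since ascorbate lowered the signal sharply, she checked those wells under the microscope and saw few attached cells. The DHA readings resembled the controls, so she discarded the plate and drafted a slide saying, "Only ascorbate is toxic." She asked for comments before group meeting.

An MUH reading reflects the combined esterase activity in a well, and fewer cells need not produce less of it. DHA can leave this reading nearly intact in glioblastoma cultures while protein is down by as much as about half. Her microscope check therefore went to the result that needed it least, and neither replication nor detergent tests the DHA conclusion.

For now, the slide should say, "No DHA effect was detected by MUH, which can underestimate it." The problem is known from only a handful of lines, so her cells need their own test.

She should repeat the exposure and add a 48-hour plate, when an effect may be clearer. Directly after measuring fluorescence, she should wash the wells, fix them in cold 10% trichloroacetic acid and stain with sulforhodamine B. Both blank-corrected signals belong on the slide as percentages of untreated, beside counts from parallel wells. If stain and counts show a moderate decline, her conclusion becomes "DHA is active but weaker than ascorbate." Saying that it kills would require a dead-cell stain.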